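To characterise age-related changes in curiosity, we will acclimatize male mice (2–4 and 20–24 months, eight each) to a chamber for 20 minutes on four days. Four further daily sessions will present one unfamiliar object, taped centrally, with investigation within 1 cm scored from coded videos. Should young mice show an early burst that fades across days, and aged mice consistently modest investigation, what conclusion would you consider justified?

The design separates the response to an object from the response to a new environment reasonably well. Four days of acclimatization should make the object the main novelty, taping it prevents differences in pushing or carrying, and coded videos limit scoring bias. Assuming the same object returns each day, an early burst followed by a decline is the expected pattern of attraction to novelty and subsequent habituation.

The main alternative to consider is that mice aged 20–24 months simply move less. General slowing could lower investigation, but on its own it should scale the whole curve down, leaving a smaller initial peak that still fades. The proposed result is different because the aged mice respond no more when the object is new than when it is familiar. Their modest, continuing investigation also shows that they can reach the centre and find the object, and that their scores have room to fall. Walking to an object and sniffing it makes little physical demand, so slowness alone is a poor explanation for the missing burst.

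The analysis should therefore rest on the interaction between age and session, with the mouse as the experimental unit and individual trajectories shown. Comparing proportional changes will keep a difference in overall activity from being mistaken for a difference in curve shape. Eight mice per group can reveal a pronounced contrast, although they would not exclude a small residual novelty response in the older animals. The flat curve should not be described as a failure to habituate, since there was little initial response to lose.

If that interaction is clear, the justified conclusion is that aged males show blunted novelty-driven investigation, whereas young males investigate a new object vigorously and then habituate. This supports an age-related decline in curiosity as this task measures it.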